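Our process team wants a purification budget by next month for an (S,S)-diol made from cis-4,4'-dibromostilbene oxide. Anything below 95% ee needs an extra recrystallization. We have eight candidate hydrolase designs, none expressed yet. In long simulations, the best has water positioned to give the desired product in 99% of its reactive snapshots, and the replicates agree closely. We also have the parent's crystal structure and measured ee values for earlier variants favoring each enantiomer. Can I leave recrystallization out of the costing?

Keep it in for now. Your 99% describes how the substrate sits before reacting. When both epoxide carbons carry aryl groups, selectivity appears to be settled later, as water pushes in and the neighboring ring turns to stabilize the breaking bond. Snapshot ratios can then be wrong by roughly 10 kJ/mol in either direction, enough to deliver the opposite enantiomer. Replicates all share that blind spot.

Base the forecast on transition-state energies from density functional theory.

1. Retain all eight designs. Run the steps below on the parent and earlier variants first, requiring correct reversals and noting the errors. The approach has only been checked narrowly, on known outcomes.
2. Trim each structure to about 300–350 atoms, keeping the epoxide, attacking water, catalytic residues and pocket lining. Protonate according to the mechanism, cap severed bonds with hydrogens, and freeze selected peripheral atoms.
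3. Using B3LYP-D3(BJ)/6-31G(d,p), optimize the bound reactant and the transition state leading to each diol. Try more than one binding orientation.
4. Obtain frequencies, zero-point energies and SMD solvation at that level, with dielectric constant 4. Apply both corrections to 6-311+G(2d,2p) single points.
5. Subtract the (S,S) transition-state energy from the (R,R) one to get ΔΔE, and convert it with ee ≈ tanh(ΔΔE/2RT).
6. Look for collisions with side chains, ring hydrogens within about 2.7 Å of the water oxygen, an attacked-carbon ring twisted out of line with the epoxide C–C bond, and attack angles strained away from 145°. Use these to understand the energies.
7. Rank by gap, counting differences within your calibration error as ties. Check each barrier above the bound reactant too, since slow enzymes raise costs.

At room temperature, 95% ee requires about 9 kJ/mol. Calculated gaps can miss by half that, and sometimes more, so they cannot certify your specification. Express the leading designs, and remove the recrystallization only when chiral HPLC supports doing so.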